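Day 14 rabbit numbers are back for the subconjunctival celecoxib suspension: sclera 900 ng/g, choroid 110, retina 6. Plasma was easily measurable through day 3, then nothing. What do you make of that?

That looks like ordinary transscleral delivery, with choroidal blood flow and the RPE keeping most drug from the retina. The plasma probably reflects early absorption followed by slow dissolution below your detection limit, so the depot may well still be there.

Retinal exposure is marginal, though. At 6 ng/g you have about 16 nM total, against a COX-2 enzyme IC50 of roughly 40 nM, and most will be bound. Adhering crystals could also inflate the scleral figure, as could melanin binding the choroidal one in pigmented rabbits.

Next, I'd assay the injection site and measure retinal PGE2 against vehicle controls. If plenty of drug remains, try finer particles or posterior sub-Tenon placement. If little does, move to a slower formulation such as PLGA microparticles. If you injected a few hundred microliters, try the same dose in a much smaller volume before reformulating, since a compact depot may lose less to conjunctival blood vessels and lymphatics and deliver more to the retina.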